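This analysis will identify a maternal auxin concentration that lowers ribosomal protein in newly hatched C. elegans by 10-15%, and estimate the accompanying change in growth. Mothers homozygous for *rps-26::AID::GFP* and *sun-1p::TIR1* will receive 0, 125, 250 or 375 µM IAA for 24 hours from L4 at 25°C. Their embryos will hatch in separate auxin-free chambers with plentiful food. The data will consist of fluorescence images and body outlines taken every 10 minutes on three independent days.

Dose selection will proceed by ordinary titration. Changing the driver would come first with *gld-1p*, which can leave hatchling protein untouched even at 1 mM. These mothers already carry *sun-1p*, which acts in the germline and early embryo and suits this purpose.

We will divide background-subtracted fluorescence by area at hatching, normalize to same-day untreated controls, and select the lowest concentration within the target range. Growth will be the robust regression slope of log volume over hours 2.5-6, before recovery during L1 obscures the difference.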